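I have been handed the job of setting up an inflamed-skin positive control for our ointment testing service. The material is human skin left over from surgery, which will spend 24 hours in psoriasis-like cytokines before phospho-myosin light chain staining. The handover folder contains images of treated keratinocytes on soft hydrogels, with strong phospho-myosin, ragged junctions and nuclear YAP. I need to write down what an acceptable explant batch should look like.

I should set the acceptance rule from explants themselves, provisionally expecting weaker phospho-myosin. Stratified epidermis can lose this signal under the very treatment that boosts it in soft-gel monolayers, so copying the folder could make me reject good batches. Ragged junctions and nuclear YAP may well transfer, but they also accompany falling phosphorylation.

The evidence is largely from epidermis reconstructed with one line, so explants need their own test. I will calculate background-corrected treated/untreated epidermal intensity for each donor and verify CCL20 induction before fixing any cutoff.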